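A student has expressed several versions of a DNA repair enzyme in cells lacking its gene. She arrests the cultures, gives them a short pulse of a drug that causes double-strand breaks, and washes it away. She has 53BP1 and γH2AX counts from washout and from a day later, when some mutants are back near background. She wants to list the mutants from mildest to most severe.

**What could a list drawn straight from these counts get wrong?**

It could call the worst mutant mild. Foci show damage signaling, and in some genotypes they fade while the DNA stays broken. Both markers belong to one pathway, so they can mislead together.

**What should decide the order?**

She should measure the breaks themselves with neutral comets on every line, above all those that seem recovered. Wild type and empty vector belong in each run. Using a dose that gives clear, unsaturated tails, she samples before treatment, at washout and at 24 hours, scoring apoptotic comets separately. In at least three independent experiments, she calculates E(t), the treated minus vehicle mean tail moment. She ranks by E(24), reports E(24)/E(0) as the fraction remaining, and ties lines she cannot distinguish.

**What if a mutant loses its foci but keeps its tails?**

She should look for excess fragments by premature chromosome condensation. If they persist too, the foci missed unrepaired breaks. How often this happens is unknown, so she compares foci and comets at matching doses and times for each genotype.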